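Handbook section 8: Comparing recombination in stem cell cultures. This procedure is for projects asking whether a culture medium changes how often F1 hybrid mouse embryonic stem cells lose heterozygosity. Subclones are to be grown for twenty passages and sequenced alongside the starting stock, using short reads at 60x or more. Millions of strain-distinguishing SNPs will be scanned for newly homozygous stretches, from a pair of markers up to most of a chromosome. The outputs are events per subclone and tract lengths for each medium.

1. **Require ten supporting SNPs before counting a tract.** In hybrid yeast, tracts with fewer, above all those with two or three, sometimes contain calls that conflict with haploid spores of the same line, perhaps through misgenotyping of the diploid. Tracts with ten or more agree with the spores. That boundary belongs to one hybrid and one pipeline, so for mouse cells it is an opening value, which step 5 tests.

2. **Apply the rule however good the alignments look.** The yeast conflicts occur at about 70x with unique mapping and indel realignment, so those safeguards cannot confirm an event.

3. **Measure support in markers.** Physical length is not the criterion. A tract under 100 bp qualifies if it holds ten SNPs, while a kilobase holding three does not.

4. **Tabulate the results at minimums of two and ten SNPs.** Compare counts, tract lengths and the difference between media. This shows whether your answer depends on the least secure calls.

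5. **Calibrate by Sanger sequencing.** Do this when first setting up the pipeline, and whenever step 4 changes a conclusion. Amplify about ten short tracts and a few long ones from both subclone and starting stock. A real event is heterozygous in the stock and homozygous in the subclone.

6. **Keep short tracts on a separate candidate sheet.** One discordant SNP does not make a whole tract false. Move a tract into the count once it is confirmed, but check a larger sample before lowering the minimum for all tracts, because ten assays give only a rough idea of reliability.

7. **Print the minimum beside every rate.** Real events spanning nine markers or fewer are filtered out too, and readers need to know what the rate covers. Compare the media on tracts of at least ten SNPs plus those individually confirmed.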